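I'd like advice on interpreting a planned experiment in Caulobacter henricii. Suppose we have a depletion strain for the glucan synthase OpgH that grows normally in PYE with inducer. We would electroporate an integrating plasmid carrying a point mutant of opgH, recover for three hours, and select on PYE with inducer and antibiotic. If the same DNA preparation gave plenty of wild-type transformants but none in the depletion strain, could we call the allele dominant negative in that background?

Bad DNA would be most people's first thought, but the wild-type transformants would exclude it.

The weak point is the assumption that a strain which grows in a medium can also be engineered in it. Cells whose defences have been altered may look healthy until they must also endure transformation and selection. They can then fail to give colonies whatever the incoming DNA encodes.

Your recipient has altered control of the glucans that protect its envelope in dilute surroundings, and both recovery and selection would be in dilute PYE. The wild type has no such handicap. You could get exactly that contrast with a harmless allele, and wrongly credit it with poisoning the normal enzyme.

In C. crescentus, OpgH depletion strains and their derivatives need to be built in M2G with inducer, even when the addition is just a fluorescent reporter. Their normal induced growth in PYE is no guide. Low osmolarity is probably the reason, though that is unproven, and your species would need its own test.

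Confirm that your strain grows in M2G with inducer, then introduce the mutant plasmid, a wild-type opgH version and the empty vector in both media. For the M2G set, use that medium with inducer for the starting culture, recovery, selection and restreaking, and give the plates three to five days initially. If all three plasmids fail only in PYE, the medium is implicated. Pursue dominant negativity if the mutant alone fails where both controls succeed.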